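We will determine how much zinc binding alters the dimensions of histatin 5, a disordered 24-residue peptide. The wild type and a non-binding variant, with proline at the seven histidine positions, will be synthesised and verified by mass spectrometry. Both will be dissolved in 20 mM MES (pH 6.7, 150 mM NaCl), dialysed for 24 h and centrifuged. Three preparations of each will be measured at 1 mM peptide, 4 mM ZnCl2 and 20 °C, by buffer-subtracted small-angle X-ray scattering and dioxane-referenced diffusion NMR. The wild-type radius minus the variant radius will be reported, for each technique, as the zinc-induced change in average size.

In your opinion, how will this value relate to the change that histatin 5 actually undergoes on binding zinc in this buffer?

Let's split our subtraction into two terms. Bound wild type minus variant equals the true zinc effect plus the difference between zinc-free wild type and variant. We need that second term to be near zero.

But we have replaced seven of 24 residues with proline, which restricts the backbone and favours extended conformations. Losing the histidines' partial positive charge works the other way, though probably weakly in 150 mM salt. We might expect roughly 5 to 15% expansion, around 1 to 2 Å on a radius of gyration near 14 Å. That could equal or exceed any zinc-induced compaction, and both techniques would share the bias.

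We should also consider zinc bridging between peptides at 1 mM. Small oligomers would survive centrifugation and raise the wild-type radius, so we need to check forward scattering per unit concentration across a dilution series.

Our value will therefore most likely be more negative than the true change, exaggerating compaction, suggesting it where none occurs, or masking an increase. We should instead measure the wild type with and without zinc in the same buffer, and use the variant with and without zinc only to check for nonspecific effects.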